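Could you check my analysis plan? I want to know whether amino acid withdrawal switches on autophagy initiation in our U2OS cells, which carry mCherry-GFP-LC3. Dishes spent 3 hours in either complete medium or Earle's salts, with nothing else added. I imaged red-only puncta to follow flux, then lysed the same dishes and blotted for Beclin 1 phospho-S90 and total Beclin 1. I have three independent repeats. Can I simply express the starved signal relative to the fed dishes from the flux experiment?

A phospho-S90 band records the balance of kinase and phosphatase activity at lysis, so it reflects everything the cells experienced beforehand. That matters when flux is measured with bafilomycin A1. At the usual 100 nM for 3 hours, the drug can raise S90 phosphorylation even in fed cells. N-acetylcysteine prevents the rise, which suggests reactive oxygen species, although the evidence is limited. A fed reference treated with bafilomycin can therefore make starvation look weaker than it is.

You followed flux with a fluorescent reporter and added nothing to either medium. Your lysates are already drug-free, so the fed dishes are the right reference and you can proceed as planned.

1. Quantify both bands from unsaturated exposures, subtracting local background.
2. For each dish, calculate P as phospho-S90 divided by total Beclin 1.
3. Calculate P(starved)/P(fed) within each repeat, and report the three values with their spread.

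A ratio consistently above one supports increased initiation signaling at this site. Present the red-only puncta beside it as evidence of delivery to lysosomes.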